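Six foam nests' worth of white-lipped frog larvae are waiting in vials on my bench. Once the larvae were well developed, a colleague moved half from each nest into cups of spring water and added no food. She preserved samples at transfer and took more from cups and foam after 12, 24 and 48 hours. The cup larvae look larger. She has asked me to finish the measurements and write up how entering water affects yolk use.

I know that she added no food, but I don't know that they ate nothing. Larvae this advanced might graze the cup walls and be producing feces by 48 hours, while those in foam still hold only yolk. The evidence for that is slim and its effect on growth unmeasured, so I need to look.

First comes a ventral photograph of every larva under the dissecting scope, with opaque bellies opened. Taking the foam larvae as my standard, I will rate remaining yolk, foreign contents and feces in the vent tube independently.

Suppose foreign matter first shows at 24 hours. My efficiency estimate, dry tissue gain divided by dry yolk loss for each nest and treatment, would then stop at 12 hours. Scraping out older guts would not undo growth from earlier meals. I must also separate yolk within the coils from the tissue around it.

A size lead that precedes ingestion would point toward yolk use. Otherwise, my draft will say that larvae grew more in water and offer both explanations.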